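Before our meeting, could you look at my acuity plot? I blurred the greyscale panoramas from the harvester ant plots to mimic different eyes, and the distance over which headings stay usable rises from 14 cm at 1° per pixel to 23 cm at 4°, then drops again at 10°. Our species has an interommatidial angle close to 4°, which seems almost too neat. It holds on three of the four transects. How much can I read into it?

You can reasonably say that moderate blur helps greyscale matching on most of your transects, but not yet that the eye is tuned to the task. The hump is expected: blur removes fine detail that changes quickly with position, until it starts erasing useful landmarks too. Broad optima at a few degrees are familiar from view-matching models, so yours isn't suspicious.

The match to 4° is weaker evidence. If you tested only those three resolutions, the peak could be anywhere from about 2° to 8°. It may also move with vegetation distance and your definition of usable.

Before the meeting, I'd add 2°, 3°, 6° and 8°, plot each transect separately, and repeat with a stricter and a looser error threshold. Keep the rotation step at 1° by rotating before downsampling, or the drop at 10° could partly reflect coarser heading steps. Also check the blur width, since pixel spacing represents interommatidial angle, whereas blur should represent acceptance angle.

If your sky is bright, rerun with it set to zero before blurring, checking that this reduces skyline contrast. Nearby silhouettes against bright sky can dominate the match and shorten the usable distance. The peak may stay put, but if 1° catches up, your optimum depends on sky handling.

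Look at the photographs from the fourth transect as well. If it's unusually open or cluttered, the optimum may depend on the scene. With four replicates, you'd need more transects to establish that.

For now, I'd say: "With raw greyscale, headings stayed usable furthest at intermediate resolution on three of four transects, in a range that includes our species' acuity."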